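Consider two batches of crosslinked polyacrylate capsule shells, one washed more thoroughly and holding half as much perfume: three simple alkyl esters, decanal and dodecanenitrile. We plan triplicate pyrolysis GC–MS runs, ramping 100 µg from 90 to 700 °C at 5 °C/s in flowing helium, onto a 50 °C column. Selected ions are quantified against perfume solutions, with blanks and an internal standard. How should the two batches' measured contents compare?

A perfume molecule first waits in the sample cup, where it could evaporate. Decanal and dodecanenitrile are fairly involatile, and perfume that survived washing is largely held within the polymer. A light ester could be partly lost during a long wait, but prompt, matched loading should keep this far below a twofold difference.

Heating then takes about two minutes. As the shell softens and diffusion accelerates, the molecule escapes into helium and leaves the hot zone. Could it decompose first? Esters can eliminate and aldehydes can react, but most release should occur before roughly 300 °C, below the temperatures needed for rapid cracking. The tiny sample offers short diffusion paths, and there is no oxygen. The molecule therefore never experiences 700 °C. It collects at the cool column head and is separated intact, although a very light ester may give a broader peak.

The shell breaks down later, roughly between 350 and 450 °C, and its fragments reach the same column. These could share ions with the alkyl esters, adding a background that compresses the ratio. However, they would need to match both retention time and selected ion, at an abundance comparable to the perfume. That is unlikely across five compounds, and qualifier ion ratios would expose an affected peak.

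The more thoroughly washed batch should therefore measure about half the perfume content of the other, per mass of shell. Individual compounds may depart from that ratio because washing need not remove them equally.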